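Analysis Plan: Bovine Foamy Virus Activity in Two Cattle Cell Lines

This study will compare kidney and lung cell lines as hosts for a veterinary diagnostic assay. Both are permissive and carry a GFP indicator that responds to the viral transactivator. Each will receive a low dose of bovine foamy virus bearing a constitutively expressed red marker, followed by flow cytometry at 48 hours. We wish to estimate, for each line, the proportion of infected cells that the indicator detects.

Red and green signals arise through separate events. A cell turns red when the marker's own promoter works, but turns green only after the viral internal promoter has supplied transactivator. Silent or defective genomes can thus leave most red cells without GFP. We will retain the constitutive marker because a transactivator-linked one would drop those cells from the denominator and flatter both lines.

The planning value for p, the green share of red cells, will be 0.1. It has not been established for cattle cells, so a pilot will measure p and the red fraction f in each line. Acquisition will follow N = k/(f × p), with k = 500 double positives. At f = 0.02, this requires 250,000 cells, and the relative standard error, sqrt((1 − p)/k), is about 4%.

We will present red titer and p together, expecting weaker internal promoter activity to appear mostly in p. An unrelated vector constitutively expressing linked marker and transactivator will verify each indicator, although it may supply more transactivator than infection. Red-only cells will not be classified as latent.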